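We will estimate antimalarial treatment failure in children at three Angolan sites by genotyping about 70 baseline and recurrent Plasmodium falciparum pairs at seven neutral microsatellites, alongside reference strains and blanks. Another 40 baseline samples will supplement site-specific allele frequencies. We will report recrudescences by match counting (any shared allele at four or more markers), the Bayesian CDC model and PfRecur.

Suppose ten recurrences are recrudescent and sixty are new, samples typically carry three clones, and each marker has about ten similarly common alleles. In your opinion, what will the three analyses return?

Let's start with how often unrelated samples match. Three clones drawn from ten equally common alleles give about 2.7 distinct alleles per marker. The chance that another three clones miss them all is roughly 0.39, so each marker matches by accident about 61% of the time.

Across seven markers we then expect 4.3 chance matches, already above our threshold. The binomial probability of four or more is about 73%, so roughly 44 of our 60 new infections pass. Reference strains and blanks won't reveal this, because the genotypes are correct.

Do the models suffer equally? Both weigh sharing against allele frequencies and multiple clones, so four or five matches should count for little. A true recrudescence should match at all seven, barring dropout, whereas only about 3% of new infections do, or two of our sixty. Another eight or so will match at six. Those are the difficult pairs, since allowing for undetected alleles or sizing errors can make them look recrudescent. Conversely, missing a persistent minority clone can hide a true failure.

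We should expect match counting to return about 54 recrudescences out of 70, roughly five times the truth. The CDC model and PfRecur should land much nearer ten, perhaps in the teens, with some ambiguous probabilities. Their exact counts and order depend on priors and error settings. We should drop the four-marker rule as an efficacy estimate, and run all three methods on baseline samples paired between different children at each site to measure false positives, adding more diverse markers if needed.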